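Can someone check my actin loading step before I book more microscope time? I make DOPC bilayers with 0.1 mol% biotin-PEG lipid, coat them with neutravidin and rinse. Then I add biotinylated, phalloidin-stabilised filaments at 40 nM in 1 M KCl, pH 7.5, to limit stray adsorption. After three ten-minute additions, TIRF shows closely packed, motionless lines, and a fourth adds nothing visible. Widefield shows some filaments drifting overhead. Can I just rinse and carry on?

A filament can be captured through biotin only if it gets close enough to reach the linker's pocket, so coverage depends on the charges it meets on the way. High salt causes trouble when the linker is avidin, whose positive charge normally draws negative actin to the surface. Screening that attraction can leave the membrane nearly bare.

You are using neutravidin, which is much closer to neutral and does not rely on that attraction. It loads in about ten minutes at either 50 mM or 1 M KCl, so keep your buffer.

Your images also mean what they appear to mean. Motionless lines are attached filaments, and drifting filaments above a dense layer that has stopped growing are simply excess.

Go ahead and rinse with five to ten chamber volumes of your loading buffer. Then exchange into imaging buffer and confirm that the layer stays. As with any tethering experiment, include a chamber with unbiotinylated filaments, which should be nearly empty after rinsing if attachment depends on biotin.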